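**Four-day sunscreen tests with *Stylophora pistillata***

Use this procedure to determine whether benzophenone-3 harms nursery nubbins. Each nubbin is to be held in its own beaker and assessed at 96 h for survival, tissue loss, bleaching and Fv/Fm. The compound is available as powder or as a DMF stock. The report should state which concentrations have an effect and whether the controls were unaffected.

A rushed report could declare the controls unaffected while overlooking a reaction to DMF. One or more clones of *Montipora digitata* expel mesenterial filaments in this solvent, although those four endpoints register nothing over 96 h at fifteen times the usual 100 µL/L ceiling. That is grounds for checking *Stylophora*.

1. Stir the powder into seawater at 12 mg/L for at least 48 h at 26.5 ± 1.5 °C. This removes the need for solvent.
2. Settle for at least 1 h and dilute from the central 80%, to avoid floating and sunken solids.
3. Renew at 48 h and assay fresh and used water, because nominal concentrations can mislead.
4. Where DMF is unavoidable, minimise and equalise it, since no dose is known to be safe. Include solvent and seawater controls to isolate its effect.
5. In any DMF run, examine six coded nubbins per group by stereomicroscope at 96 h for ejection, which routine scoring misses.
6. Keep all four endpoints, because ejection in *Montipora* does not follow benzophenone-3 exposure even at lethal levels.

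For these nursery tests, use the powder.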